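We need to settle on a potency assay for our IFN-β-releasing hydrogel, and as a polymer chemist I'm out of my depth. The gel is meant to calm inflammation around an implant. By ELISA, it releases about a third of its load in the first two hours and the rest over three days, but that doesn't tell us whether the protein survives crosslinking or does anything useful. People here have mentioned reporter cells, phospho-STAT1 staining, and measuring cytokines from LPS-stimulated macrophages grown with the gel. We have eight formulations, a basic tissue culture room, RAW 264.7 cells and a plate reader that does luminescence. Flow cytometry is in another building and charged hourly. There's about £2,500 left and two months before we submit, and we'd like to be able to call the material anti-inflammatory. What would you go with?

I'd use an interferon-responsive luciferase reporter for potency, then test your best two gels on LPS-stimulated RAW cells. Skip phospho-STAT1, which adds cost for similar information.

First check the species of your IFN-β, because human protein works poorly on mouse cells such as RAW 264.7. If yours is human, use a human reporter and PMA-differentiated THP-1 macrophages.

1. Borrow or order an ISRE reporter line now, getting a quote first because it could take half your budget. If it's too costly or slow, measure CXCL10 induction in your macrophages by ELISA.
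2. In weeks two to four, collect release medium from all eight formulations at 2, 24 and 72 hours, replacing it completely each time. Include serum to limit adsorption, and freeze aliquots.
3. Run dilutions against a standard curve of the same IFN-β lot. Dividing active concentration by ELISA concentration estimates how much released protein remains functional. Spike blank gel extract with interferon to check for interference.
4. In weeks five to seven, give macrophages release medium either together with 10 to 100 ng/mL LPS or 12 hours before it, leaving it on in both cases. Measure TNF and viability 6 to 24 hours after LPS. Include untreated, LPS alone, blank gel, free IFN-β and dexamethasone controls, using three independent gel batches.

IFN-β can lower macrophage TNF when it arrives with bacteria, yet raise it when given 8 to 12 hours earlier. That may not hold for your cells with LPS, so pilot free protein on both schedules immediately. If the gel lowers TNF without toxicity, you can claim "anti-inflammatory activity in vitro" for that schedule, reporting both.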